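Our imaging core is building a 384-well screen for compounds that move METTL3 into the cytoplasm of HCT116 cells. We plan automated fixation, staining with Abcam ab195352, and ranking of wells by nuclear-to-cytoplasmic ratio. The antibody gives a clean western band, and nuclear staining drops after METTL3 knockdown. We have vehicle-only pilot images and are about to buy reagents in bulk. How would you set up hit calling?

Most people would set a cutoff from the vehicle wells and start screening. With ab195352, that could discard the very compounds you want. It barely stains cytoplasmic METTL3, although it detects that pool on westerns, and knockdown validation cannot reveal the omission. No threshold restores missing signal.

Build the assay around Proteintech 15073-1-AP. The supporting evidence is from one laboratory, so qualify a lot before buying in bulk.

Find the dilution that best separates normal from METTL3-depleted wells in both compartments. Try 5 mM aspirin with 3 mM nicotinamide for 24 hours as a plate control. That recipe comes from breast cancer cells, so verify it in HCT116 by blotting whole-cell, nuclear and cytoplasmic lysates with purity markers. Where practical, confirm matching anti-tag and anti-METTL3 shifts in depleted cells expressing tagged protein, using your automated fixation.

When that control is detectable, score cells as (nuclear mean − nuclear background) / (cytoplasmic mean − cytoplasmic background). Call hits where the ratio falls and cytoplasmic intensity rises beyond vehicle variation, then confirm their direction by fractionation.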